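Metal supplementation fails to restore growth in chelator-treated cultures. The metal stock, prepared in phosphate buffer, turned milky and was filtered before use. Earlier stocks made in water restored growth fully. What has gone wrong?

Your metal almost certainly precipitated as an insoluble phosphate, and the filter removed it. Zinc, iron, manganese, copper and calcium all do this at stock concentrations, so the cultures received far less than you calculated.

Discard that stock and remake it in ultrapure water, as before, filtering only once it is completely clear. If the metal is iron, dissolve ferric salts in about 0.1 M HCl, or make ferrous solutions fresh. Add the stock to the medium last, with mixing, so it doesn't precipitate there.

To confirm, compare the new and old stocks on chelator-treated cultures, alongside untreated and chelator-only controls. If the new stock also fails, check the chelator concentration and the medium's pH.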